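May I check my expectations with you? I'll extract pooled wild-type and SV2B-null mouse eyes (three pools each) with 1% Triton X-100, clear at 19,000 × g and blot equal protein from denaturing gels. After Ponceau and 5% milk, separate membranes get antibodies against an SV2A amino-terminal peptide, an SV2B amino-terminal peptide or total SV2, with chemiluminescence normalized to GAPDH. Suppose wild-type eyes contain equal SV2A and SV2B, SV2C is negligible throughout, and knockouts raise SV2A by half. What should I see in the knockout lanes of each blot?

Let's call wild-type SV2A and SV2B one unit each, making two in total. The knockout has 1.5 units of SV2A and no SV2B, with nothing appreciable from SV2C.

Could the SV2B antibody pick up the related SV2A and leave a band in the knockout? It would need a shared epitope, but the amino termini are where these isoforms differ most, so that's unlikely with these peptide antibodies. Your null lanes also provide the specificity check directly. The total SV2 antibody recognises an epitope common to the isoforms, so its signal should follow their sum, which is 1.5 units against 2.

With exposures in the linear range and normalization to GAPDH, expect the broad SV2 band, at roughly 80 to 100 kDa, to be about 150% of wild type on the SV2A blot and absent on the SV2B blot. On the total SV2 blot it should be about 75% of wild type, because the extra SV2A replaces only half of the missing SV2B.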